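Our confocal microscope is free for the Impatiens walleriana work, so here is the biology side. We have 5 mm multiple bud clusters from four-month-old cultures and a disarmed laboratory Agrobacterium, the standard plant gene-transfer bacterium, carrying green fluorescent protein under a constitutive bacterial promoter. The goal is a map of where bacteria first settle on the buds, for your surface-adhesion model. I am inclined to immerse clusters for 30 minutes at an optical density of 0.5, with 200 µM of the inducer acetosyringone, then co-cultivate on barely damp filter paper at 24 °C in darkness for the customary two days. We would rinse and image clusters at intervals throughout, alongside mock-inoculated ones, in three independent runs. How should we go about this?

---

The first thing to settle is whether a green spot really means a bacterium. Chlorophyll emits mainly in the red and separates easily from GFP, but cut or browning tissue can glow green. Your mock clusters will show the background from cutting and handling. They would miss extra browning provoked by the bacteria, but that glow follows plant cell walls and contents, whereas Agrobacterium appears as distinct rods about two micrometres long, which the confocal can resolve. Plant expression is also unlikely to confuse things, since your promoter is bacterial.

Next comes whether you would be mapping settlement or later growth. With a doubling time of a few hours, one attached cell could become a sizeable colony in two days, so a final image alone would favour places where bacteria multiply well. However, you are imaging throughout, and the constitutive promoter makes cells visible from the start. The earliest images will give you first attachment, while later ones will show how that pattern develops.

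Liquid trapped between buds could also hold bacteria that have never adhered. An optical density of 0.5 means several hundred million cells per millilitre, so even a tiny droplet carries many. Rinsing before imaging removes most of these, and barely damp paper limits the free liquid in which they could spread or overgrow the tissue. What remains is reasonably counted as attached.

Finally, the inoculated clusters could deteriorate more than the mocks, changing the surface you want to describe. That risk grows with bacterial load and time, so it bears mainly on the last images. Your density, acetosyringone concentration and temperature are ordinary conditions, and damage developing on the second day cannot alter a pattern recorded in the first hours.

I am fairly confident that none of these concerns undermines the map. Go ahead as planned, with the 30 minute immersion, rinsed clusters imaged from the start of co-cultivation onward, mock comparisons and three independent runs.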